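Amine-coated magnetic particles are meant to collect fluorinated pollutants from milk extracts. An acetone wash intended for fat can strip off the pollutants too, probably because their binding is partly hydrophobic, leaving the final eluate misleadingly clean. In general, a low reading may mean that the target is in a fraction nobody examined.

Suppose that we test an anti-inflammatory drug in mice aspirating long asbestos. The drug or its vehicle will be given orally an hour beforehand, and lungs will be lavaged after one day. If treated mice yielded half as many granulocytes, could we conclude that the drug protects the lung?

This too judges a whole from one fraction, whose share may vary between groups.

| Milk analysis | Drug test |
|---|---|
| Final eluate | Lavage fluid |
| Discarded acetone | Unexamined lung |
| Apparently clean milk | Apparent protection |

Here the target would stay behind instead of leaving early. Fewer cells could mean protection, or worse congestion that hinders recovery. Whether this drug changes recovery is unknown.

Protection is therefore unproven. Lavage can understate acute inflammation from long mineral fibres enough to invert a comparison, possibly through trapping. Add identically dosed mice to both arms, fix their unlavaged lungs at one day, and score all lobes blind. Claim protection only if lesions and counts both fall.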